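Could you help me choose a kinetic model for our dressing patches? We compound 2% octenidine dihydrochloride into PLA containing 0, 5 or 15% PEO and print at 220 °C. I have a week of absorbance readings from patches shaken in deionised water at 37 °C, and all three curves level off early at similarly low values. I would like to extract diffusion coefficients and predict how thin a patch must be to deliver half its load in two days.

Normally you would fit these curves directly, but their plateaus may reflect saturation, making the coefficients meaningless. Printing temperatures can leave octenidine poorly water-soluble though still active.

Evidence is sparse, so give some powder your full heating cycle and measure its solubility at 37 °C in water and in 2 wt% Tween 20. Repeat release in the Tween solution, using a volume of at least 3 × drug load / heated-drug solubility. PEO blends may go from almost no release to nearly complete release. Fit those curves, then check your chosen thickness in simulated wound fluid, where delivery will probably be lower.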